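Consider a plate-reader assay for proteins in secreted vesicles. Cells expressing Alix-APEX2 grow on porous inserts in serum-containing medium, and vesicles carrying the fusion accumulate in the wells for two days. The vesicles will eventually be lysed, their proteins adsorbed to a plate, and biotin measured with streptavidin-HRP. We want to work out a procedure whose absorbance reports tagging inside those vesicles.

The usual approach, dosing the whole well, can label cells while leaving vesicles undetectably tagged. To see what follows, write the signal above background as S ≈ kNb, where k is detector response, N is vesicles assayed and b is biotin per vesicle. Quenching fixes b. If b is nearly zero, concentrating afterwards merely collects more unlabelled vesicles.

Reaction conditions must therefore change first. Ultrafilter cleared, untreated medium tenfold, precipitate with polymer, and label the intact pellet separately (500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute) before quenching. Dilution's role remains unproven, so verify S against a peroxide-free pellet.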